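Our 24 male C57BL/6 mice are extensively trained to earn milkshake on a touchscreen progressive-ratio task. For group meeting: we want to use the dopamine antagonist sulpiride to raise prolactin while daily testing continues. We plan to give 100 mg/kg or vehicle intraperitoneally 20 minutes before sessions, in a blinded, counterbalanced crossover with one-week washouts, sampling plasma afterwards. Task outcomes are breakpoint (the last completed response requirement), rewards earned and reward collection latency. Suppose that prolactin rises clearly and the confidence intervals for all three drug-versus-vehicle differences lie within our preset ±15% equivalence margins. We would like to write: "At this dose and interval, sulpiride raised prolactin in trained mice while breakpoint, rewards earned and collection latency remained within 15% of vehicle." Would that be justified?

Your sentence claims equivalence, so the first question is whether you would have more than a nonsignificant difference. You would, because all three confidence intervals would lie within margins set beforehand. Since all three must pass, the joint claim needs no multiplicity correction.

A crossover depends on stable performance and a drug that clears between periods. Extensive training supports the first, and a week is ample for a drug eliminated over hours, while counterbalancing covers general drift between periods. One might also ask whether the drug was acting during the task. Dosing 20 minutes beforehand and finding raised prolactin afterwards brackets the session, and the vehicle condition accounts for prolactin released by injection, testing and sampling.

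Progressive-ratio tasks are usually used to infer motivation, and extensively trained animals may be less sensitive to some motivational changes. Breakpoint and rewards earned are also closely linked, so they are not independent confirmations. These points would matter if you claimed that motivation was untouched, but you name the measured outcomes and specify trained mice.

Finally, a dopamine antagonist might be expected to reduce effort, which could make preserved performance look suspicious. However, sulpiride enters the brain slowly and poorly, whereas the pituitary receptors controlling prolactin lie outside the blood–brain barrier. A hormonal response with little behavioural change is therefore plausible. Central effects could emerge later or with repeated dosing, but your wording is confined to this dose and interval and makes no claim that brain receptors were spared.

Yes, given the results you describe, the sentence would be justified. Run the crossover as planned and report it in those words.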